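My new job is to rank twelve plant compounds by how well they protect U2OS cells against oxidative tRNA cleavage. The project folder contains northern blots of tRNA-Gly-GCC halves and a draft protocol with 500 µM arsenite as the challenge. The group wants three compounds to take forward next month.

A ranking only means something if a known antioxidant can score in my assay. With arsenite, even N-acetylcysteine (NAC) leaves cleavage unchanged, so I could discard good compounds as inactive. I will change the challenge to 100 µM menadione for two hours, which NAC should block completely.

That also gives me a stronger band to suppress. Halves build up most when RNases are let go by RNH1 and the RTCB ligase is oxidatively inhibited as well. Menadione achieves both. Arsenite supplies just the release, and peroxide supplies just the inhibition, leaving almost nothing to measure.

Each run needs vehicle, 5 mM NAC, menadione, and menadione with NAC, plus every candidate with and without menadione. I will rank candidates by how much of the induced half signal they remove, after correcting for loading.

NAC can react with menadione itself, and some candidates might too, so I need to confirm that a non-thiol antioxidant protects and be cautious about mechanism. Other groups have had mixed outcomes, so I will test the control lanes in our cells before spending any compound.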